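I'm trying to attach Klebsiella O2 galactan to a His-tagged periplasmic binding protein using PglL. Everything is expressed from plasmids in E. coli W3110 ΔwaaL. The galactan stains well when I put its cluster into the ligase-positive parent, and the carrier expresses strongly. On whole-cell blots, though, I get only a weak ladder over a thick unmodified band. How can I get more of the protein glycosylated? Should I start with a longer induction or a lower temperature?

Your strain may be the larger limitation. W3110 makes no O-antigen, yet its leftover O-antigen genes can interfere with this glycan and enzyme. Removing them can take conversion from a small minority to most of the carrier. The mechanism is unknown, and your carrier needs its own test.

First quantify your baseline on an unsaturated anti-His blot. After background subtraction, conversion equals the full ladder divided by ladder plus unmodified band. Confirm the ladder using O2 serum and a control omitting PglL.

If the value is low, postpone induction tuning and delete the five genes from wbbH through wbbL. Use Lambda Red, remove the marker, and keep wecA, which initiates the galactan.

Put identical plasmids into the old and new hosts. Induce both at an OD600 of 0.6-0.8 with 1 mM IPTG for 10-12 hours at 30 °C. Compare conversion and purified conjugate sugar per litre, so that a drop in carrier expression isn't mistaken for progress. If the ladder remains weak, look next at glycan supply and the balance of PglL to carrier.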